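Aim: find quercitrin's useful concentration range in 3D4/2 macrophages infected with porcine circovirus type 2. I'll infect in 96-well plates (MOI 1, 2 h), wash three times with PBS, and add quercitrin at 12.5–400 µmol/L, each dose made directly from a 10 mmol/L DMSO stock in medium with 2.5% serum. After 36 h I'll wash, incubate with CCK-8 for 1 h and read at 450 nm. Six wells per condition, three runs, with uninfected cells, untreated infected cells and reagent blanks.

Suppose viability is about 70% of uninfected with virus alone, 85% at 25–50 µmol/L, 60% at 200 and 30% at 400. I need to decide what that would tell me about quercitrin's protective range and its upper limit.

I need to count what enters the wells with the quercitrin. A 10 mmol/L stock gives 0.25–0.5% DMSO at 25–50 µmol/L, 1% at 100, 2% at 200 and 4% at 400, while the controls get none. Over 36 hours in low serum, 2% can plausibly depress growth and metabolism, and 4% is likely to be substantially toxic. Solvent alone could explain much or all of the fall from 70% to 60% and 30%.

Could DMSO also produce the benefit? It can scavenge radicals and alter inflammatory signalling, but 0.25–0.5% is usually tolerated, and recovering half the viral loss through solvent alone seems less likely than a quercitrin effect.

Quercitrin itself could reduce the CCK-8 tetrazolium, but washing first removes most of it, and carryover should increase with dose, so I doubt that explains a peak at 25–50 µmol/L.

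I would take 25–50 µmol/L as provisionally protective, but these results would not establish quercitrin's upper limit. The decline probably owes much to DMSO, which could also be hiding protection at higher doses. I would make a stronger stock, around 100 mmol/L if it dissolves, and hold DMSO at 0.4% in every well, including infected and uninfected controls, checking for precipitation in medium. A DMSO-only series up to 4% would show how much of the original decline was solvent, and quercitrin on uninfected cells at constant DMSO would give its own toxicity limit.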